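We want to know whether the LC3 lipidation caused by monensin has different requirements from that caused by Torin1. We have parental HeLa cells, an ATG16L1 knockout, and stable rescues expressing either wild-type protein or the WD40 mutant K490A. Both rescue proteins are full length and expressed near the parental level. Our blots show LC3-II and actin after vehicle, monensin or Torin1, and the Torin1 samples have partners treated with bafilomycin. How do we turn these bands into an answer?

Begin with what produces a band. LC3-II is made by lipidation and, during canonical autophagy, destroyed in lysosomes. Over a given interval, the final amount equals the starting amount plus production minus loss. Bafilomycin blocks lysosomal loss, so the difference between paired wells estimates how much would have been degraded.

Attributing a change in production to one local feature requires that the rest of ATG16L1 still works. That assumption fails when a WD40 repeat is deleted. The seven repeats close into one propeller, and an incomplete ring can stop nearly all lipidation and prevent FIP200 binding even though its site remains. Removing the entire domain does less harm, yet can slow induction by hours and depress basal turnover. Labs disagree about that last effect, so anyone using a truncation should measure it in their own cells.

Here the mutant is full length. K490A retains all seven repeats and is the preferred way to impair single-membrane lipidation while sparing the Torin1 response. The usual calculation therefore applies.

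1. Divide each LC3-II signal by its actin signal to correct for loading. Call the result L.
2. For each line, calculate canonical flux as L(Torin1 plus bafilomycin) − L(Torin1 alone).
3. Calculate the monensin response as L(monensin) − L(vehicle). Treat this as accumulation, since monensin also disturbs lysosomal degradation.
4. Confirm that the knockout makes essentially no LC3-II and that the wild-type rescue behaves like parental cells.
5. Divide each mutant response by the corresponding wild-type response, and estimate the uncertainty across independent experiments.

If the Torin1 ratio is near one while the monensin ratio is clearly lower, conclude that the monensin response depends on K490 in a way that the Torin1 response does not. You can read that difference directly as an effect of the substitution.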